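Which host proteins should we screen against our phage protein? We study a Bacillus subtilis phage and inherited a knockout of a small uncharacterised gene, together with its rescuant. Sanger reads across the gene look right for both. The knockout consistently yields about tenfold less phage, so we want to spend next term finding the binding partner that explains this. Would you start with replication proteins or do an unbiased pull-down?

Either screen assumes that this gene causes the yield loss, so establish that first. Inherited pairs can be correct at the target yet differ in a dozen or more protein-changing mutations that your Sanger reads never reached. Sequence both assayed lysates genome-wide, map them to the same reference, and list unshared substitutions, indels, large deletions and foreign DNA. If the knockout is the sole difference, go ahead with the pull-down, which requires no guess about the pathway. If others appear, remake the pair from one clone, resequence and remeasure yield. You could otherwise spend a term studying the wrong protein.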